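Anyone screening heart cells would expect an enlargement signal to make them bigger. I read, though, that cells derived from human stem cells can turn on the relevant genes without spreading at all, possibly because they're flat and immature.

Enzymologists have a comparable problem. A domain that activates amino acids can be silent in isotope exchange, probably because the label appears only if the reaction also reverses. Each assay sets a condition that a true positive needn't meet.

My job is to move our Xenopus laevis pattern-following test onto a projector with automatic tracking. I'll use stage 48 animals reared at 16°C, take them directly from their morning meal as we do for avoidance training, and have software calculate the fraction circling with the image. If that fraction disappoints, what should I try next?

My tracker sets a condition too: it needs travel before it can assign a direction. Subjects that fail such an entry requirement get lumped with true negatives. Seeing is my gene response or forward reaction, and swimming is my enlargement or reversal. Freshly fed tadpoles will probably often sit still, so I might reject a perfectly visible display.

I needn't switch assays yet, as those fields do. I'll count stationary animals, then repeat after 24 hours in clean medium without food, skipping that morning's meal and feeding once testing ends. Feeding beforehand is for avoidance training. The interval is only a working rule, so I'll confirm that most fasted animals swim and stay healthy before touching the projector.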